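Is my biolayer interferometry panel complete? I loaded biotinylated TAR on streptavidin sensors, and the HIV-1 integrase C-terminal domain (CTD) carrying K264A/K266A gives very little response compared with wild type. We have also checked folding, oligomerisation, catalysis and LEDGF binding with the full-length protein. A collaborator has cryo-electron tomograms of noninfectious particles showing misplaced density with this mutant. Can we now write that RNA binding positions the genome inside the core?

The customary argument is that lost RNA binding plus clean controls makes a mutant selective, but none of your controls tests for another partner at the mutated surface. The host protein INI1/SMARCB1 needs the same residues as TAR, and both K264A/K266A and R269A/K273A impair the two interactions similarly. LEDGF binds elsewhere. Whatever the instrument, you need to measure INI1 binding too.

1. Purify His-SUMO-INI1 residues 183–304. Avoid 183–265, which binds poorly.

2. Run GST-CTD against this fragment and TAR in parallel, at subsaturating concentrations chosen from wild-type titrations. Keep NaCl near 100 mM, since 500 mM weakens RNA binding while sparing INI1 binding. Alpha is the established format, so validate your sensors with reference subtraction and GST alone.

3. For each partner, compute (mutant − background)/(wild type − background). Include W235F, which keeps both interactions, and W235E, which loses both.

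4. With wild-type CTD, compete each partner against the other and fit four-parameter curves. Expect similar IC50 values and little effect from an unrelated stem-loop. Do not report the IC50 values as affinities.

5. Confirm by pull-down or co-immunoprecipitation with full-length integrase, and later blot equal amounts of particles for INI1. Confirmation matters for your mutant because the evidence for its INI1 defect comes only from the isolated domain.

You can claim RNA selectivity only if RNA binding falls while INI1 binding stays near wild type, judged against replicate scatter and W235F. Expect your mutant to fail. The tomograms would then show that the shared surface matters, without identifying the responsible partner. Going further requires independent evidence or a mutant that separates the functions, and none of those tested does. Removing INI1 will not decide it either, because particle production suffers.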